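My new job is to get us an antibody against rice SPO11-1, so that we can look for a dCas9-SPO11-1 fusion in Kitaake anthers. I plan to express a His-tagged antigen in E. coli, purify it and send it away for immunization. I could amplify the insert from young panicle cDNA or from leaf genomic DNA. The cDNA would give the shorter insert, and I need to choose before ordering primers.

Where does the template matter for this gene? In Kitaake rice, dCas9-SPO11-1 driven by the maize ubiquitin promoter rescues the sterile spo11-1-1 mutant when built from genomic DNA, but fails when built from cDNA. Missing splice forms might explain that, although the cause is unsettled. Results also differ between labs, so for a plant construct I would use the genomic sequence and check rescue in our own lines.

But my insert is going into E. coli, which cannot splice plant introns. A genomic copy would be translated into intron sequence and give me a wrong or truncated product. The antigen also has no work to do in meiosis. It only needs the right amino acid sequence, so whatever limits the cDNA fusion in rice has no bearing on this choice.

I will amplify the coding region from panicle cDNA, clone it in frame with the tag, and sequence it to confirm a complete, correctly spliced reading frame. Then I will run a small induction and scale up the cDNA clone for purification.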